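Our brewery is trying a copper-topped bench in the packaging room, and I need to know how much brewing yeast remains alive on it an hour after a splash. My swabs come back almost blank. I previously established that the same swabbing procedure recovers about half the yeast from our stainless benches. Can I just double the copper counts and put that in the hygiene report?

First press contact plates onto the copper and compare them with swabs from separate, equal patches, doing the same on steel. Your factor of two describes an inert surface and may not carry over.

With bacteria, contact plates can yield 100–1,000 times more colonies than swabs on copper, despite near agreement on steel. Injured cells probably recover on the gel but cannot survive being rubbed off and vortexed. Doubling a count cannot account for losses on that scale. Whether yeast behaves similarly is uncertain, so you need your own measurement.

Use replicate patches with the same yeast load, waiting time, medium and incubation. Plate all the swab liquid. For each metal, work out G = mean log10(contact count) − mean log10(swab count), then take G(copper) − G(steel). A result near zero suggests no additional gap, whereas 2 means swabs fall a further hundredfold behind on copper. If swabs stay blank, use the detection limit and call the gap a lower bound.

Report each method separately, and describe blanks as below detection.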